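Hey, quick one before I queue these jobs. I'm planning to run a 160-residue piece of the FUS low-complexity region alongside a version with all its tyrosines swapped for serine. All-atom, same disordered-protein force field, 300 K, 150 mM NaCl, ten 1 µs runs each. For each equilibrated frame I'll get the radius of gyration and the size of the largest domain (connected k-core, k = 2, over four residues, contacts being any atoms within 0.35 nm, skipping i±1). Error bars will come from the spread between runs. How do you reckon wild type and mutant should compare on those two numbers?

This stretch of FUS contains roughly two dozen tyrosines and very few charges. Its cohesion depends substantially on tyrosines contacting one another, glutamines and the backbone. Replacing them with serine removes many of these transient contacts, so the chain should expand. Serine can still hydrogen-bond, but water competes well for those bonds in a force field balanced for disordered proteins.

The main concern is whether the domain algorithm could manufacture structure. A 2-core only requires each residue to retain two partners, so loops and the paths joining them qualify. Because i±2 and i±3 contacts count, even an expanded coil will yield domains, especially if hydrogens are included. To erase the comparison, however, local contacts would have to connect nearly the whole chain in both sequences. With i±1 excluded and a tight 0.35 nm cutoff, extended stretches should leave gaps, which the wild type's longer-range contacts will bridge more often. A substantial baseline is therefore likelier than complete saturation. Reanalysing the same frames without contacts out to i±4 would show how much is local.

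Tyrosine also has more atoms than serine, giving it more opportunities to meet the cutoff at equal compactness. This could contribute appreciably to the domain difference, but it acts in the expected direction and does not undermine the radius of gyration as a separate measure of compaction.

The wild type should have the smaller mean radius of gyration and the larger mean largest domain. Rough radii are 3 to 3.5 nm for wild type and 10 to 25% more for the mutant, depending on the force field, with broadly overlapping frame distributions. The mutant should retain smaller but nonzero domains, and in both sequences these represent transient contact networks rather than folded units.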